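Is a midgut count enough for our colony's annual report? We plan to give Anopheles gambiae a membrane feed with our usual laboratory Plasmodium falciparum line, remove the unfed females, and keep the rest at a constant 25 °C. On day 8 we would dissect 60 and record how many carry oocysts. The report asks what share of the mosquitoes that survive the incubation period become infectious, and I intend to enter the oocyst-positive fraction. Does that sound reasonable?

A hasty answer that marked your figure down for parasites failing to reach the salivary glands would understate how infectious your mosquitoes become. Your plan is sound.

That concern belongs mainly to hot incubations. There is a laboratory combination of these two species in which the share of oocyst-positive survivors that develop gland sporozoites drops sharply above 28 °C. When the mosquitoes stay at 30 °C from feeding onward, only about one in seven does. A shortfall is also possible down near 17 °C. At those temperatures you would dissect glands too and estimate that share separately.

Your cages will be at a steady 25 °C, however. In that moderate range, nearly every surviving mosquito with oocysts goes on to have sporozoites in its glands, so the midgut is a good guide to eventual infectiousness.

Dissect your 60 on day 8, divide the number with at least one oocyst by the number examined, and attach a binomial confidence interval. Enter that fraction in the report, with the holding temperature beside it and no adjustment.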